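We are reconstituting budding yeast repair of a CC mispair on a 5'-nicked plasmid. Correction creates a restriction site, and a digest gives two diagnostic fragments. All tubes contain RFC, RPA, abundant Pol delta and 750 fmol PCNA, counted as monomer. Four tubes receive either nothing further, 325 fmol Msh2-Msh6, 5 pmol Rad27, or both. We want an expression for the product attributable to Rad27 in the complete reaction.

The 750 fmol of PCNA monomer makes only 250 fmol of trimer, so R = Msh2-Msh6/PCNA trimer = 1.3. That excess determines the baseline.

Cut DNA has two sources. Pol delta can displace the nicked strand past the mispair, leaving a flap that slows one fragment. Call this yield D. Nuclease-assisted repair gives mature product, M, with both fragments normally sized.

The polymerase mix alone therefore yields D. Msh2-Msh6 suppresses displacement through its PCNA interaction, even without binding the mispair, so adding it leaves sD, where s is the surviving fraction. Near R = 1.3, s approaches zero. Adding Rad27 as well restores product, giving roughly M.

Subtracting the polymerase-only tube gives M − D, which wrongly assumes s = 1 and could even be negative. Instead, calculate:

Rad27-dependent gain = yield with both − yield with Msh2-Msh6 alone.

This approximates M. Report total cut and mature DNA separately, remembering that Rad27 alone can also produce normal fragments. Because s depends on conditions, measure it, and confirm that extra PCNA relieves the suppression.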